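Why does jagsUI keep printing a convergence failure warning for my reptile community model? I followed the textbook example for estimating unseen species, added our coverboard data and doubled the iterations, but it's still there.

That warning generally means at least one monitored quantity has an R-hat above 1.1. My best bet is that your coverboard detections are too sparse to pin down the rare and unseen species under the textbook's vague priors, which extra iterations seldom cure. However, a single parameter among hundreds can trigger it, so first find out which are responsible. If your model is called fit, run s <- fit$summary and then s[which(s[, "Rhat"] > 1.1), ], and look at those traces.

If richness, omega or the community means and standard deviations are wandering, the problem is real. Reptile surveys often have few species and few repeat detections, making rarity hard to separate from poor detectability. Try dnorm(0, 0.4) for the community means on the logit scale and dnorm(0, 1) T(0,) for their standard deviations, remembering that JAGS uses precision. Centre and scale continuous covariates, or remove them until the basic model converges. Check too that unchecked boards or missed visits are NA, and that richness isn't piling up at the augmentation ceiling.

If the chains drift early and then overlap, the burn-in is too short, and doubling n.iter alone leaves those early draws in. Three chains with n.iter = 100000, n.burnin = 20000, n.thin = 10 and parallel = TRUE are a reasonable next attempt.

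If only a few binary z or w indicators, or effects for individual unseen species, are flagged, the fit may be fine. R-hat is unreliable for indicators that hardly ever change. You can proceed if richness and the community parameters have overlapping traces, R-hat near 1.01 or below and effective sample sizes above about 400. If omega has a dbeta(0.001, 1) prior and you missed almost no species, w can switch so rarely that richness sticks near the observed count and stays flagged even in long runs. In that case, vary the initial w between chains, confirm that the community parameters converge, and report any persistent sticking with the estimate.

Should richness still wander widely, or shift substantially with reasonable changes to the priors, drop the augmentation and model only the species you observed. With fewer than about ten species, there is often too little information to estimate how many you missed.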